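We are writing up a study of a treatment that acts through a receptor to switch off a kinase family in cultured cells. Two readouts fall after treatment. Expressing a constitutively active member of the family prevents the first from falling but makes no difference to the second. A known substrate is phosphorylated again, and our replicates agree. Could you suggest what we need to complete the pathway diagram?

Leave the second readout's connection open for now. A leading explanation is that it depends on another member of the same family, one that remains inhibited in your rescued cells. Recovery of the first readout validates the construct only for that isoform's work, and a substrate shared among relatives cannot show that all their functions have returned. Drawing an independent arrow now could erase a whole branch of the family's activity.

1. List the members your cells express, those the treatment inhibits and the one you restored. If no expressed, inhibited member is left over, this concern does not apply.
2. Block the entire family in otherwise untreated cells, preferably with two chemically different inhibitors, and verify the block. If each lowers the second readout, suspect a member you did not supply.
3. Apply the treatment after depleting the receptor, and again after depleting the regulator that links it to the family. A weaker response puts the readout downstream of those proteins. Allow for the regulator having targets outside the family.
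4. Deplete the isoforms one by one, confirm that each reagent leaves the relatives alone, and measure both readouts in the same experiment. Take the most care here, because this is what assigns outputs to isoforms. Divided responsibilities predict that the first readout follows the member you supplied and the second follows another. Where single depletions do nothing, use combinations, since members may cover for one another.
5. Supply the newly implicated member in active form during treatment. Its knockdown tells you that it sustains the readout, while rescue tells you whether its inhibition explains the treatment's effect.

Match the diagram to the evidence. Your present data show only that one isoform was insufficient. If steps 2 through 4 agree, draw a probable route through the other isoform, and strengthen the claim if step 5 succeeds. Prefer a separate pathway if the readout ignores verified inhibition of the whole family, or remains low after every relevant member has been restored.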